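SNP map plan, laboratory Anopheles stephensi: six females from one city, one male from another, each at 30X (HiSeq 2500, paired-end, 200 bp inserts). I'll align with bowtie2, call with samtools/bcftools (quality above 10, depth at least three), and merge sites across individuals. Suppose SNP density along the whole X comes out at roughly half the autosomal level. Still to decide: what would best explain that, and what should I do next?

Let's imagine we reported low X diversity, were wrong, and had seen nothing amiss in the overall quality figures. Where could half the SNPs have gone? The obvious suspect is the male's single X. But we sample 13 X chromosomes against 14 copies of each autosome, and the expected number of variable sites grows only slowly with sample size, so that costs us roughly 2 to 3%. His X is still covered at about 15X, well above our threshold, and the females have full depth. Even allowing for his being our only representative of the second colony, one X still reveals its fixed differences. Halving is implausible by this route.

Next we look at the denominator. If the X has more gaps or repeats, we could divide by sequence in which we never could have called a SNP, while average genome depth looked fine. But roughly half the X would have to be lost relative to the autosomes, spread along its whole length. That is unlikely, as such trouble tends to cluster in heterochromatin. Our permissive filters admit some false calls, but evenly distributed errors would pull the ratio towards one.

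That leaves biology. With equal numbers of breeding males and females, the X has three quarters of the autosomal effective population size, so we already expect a ratio near 0.75. Colony bottlenecks remove X variation faster, and selection on exposed recessive alleles in males can remove linked variation too. Polymorphic autosomal inversions can widen the gap. Together, these can readily bring us to about 0.5.

We should therefore read this as genuinely lower X diversity, best explained by smaller effective population size, probably compounded by colony history and linked selection. Next we jointly genotype with the male X set to haploid, calculate diversity per callable base in windows, and repeat with the six females alone, separating true polymorphism from fixed differences from the reference. We expect the deficit to persist. Separating selection from bottlenecks would take more individuals, ideally wild ones.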